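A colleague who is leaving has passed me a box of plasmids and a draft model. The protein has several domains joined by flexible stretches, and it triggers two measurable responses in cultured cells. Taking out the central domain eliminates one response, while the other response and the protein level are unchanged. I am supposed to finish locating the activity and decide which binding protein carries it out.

What does this mutant actually tell me? It is inactive in one assay, and I should claim no more. The responsible element could still be present, just outside the cut, and unable to work. The protein could also be in the wrong place. Normal levels and a working distant domain exclude neither possibility. How often big deletions mislead is unclear, so I have to check this one directly. Fortunately the protein is modular. For a compact fold I would choose surface substitutions.

Most of my effort belongs in two sets of constructs, all from one isoform. I will shorten the protein stepwise from either end until I have the smallest piece that works. If that piece lacks the central domain, the domain is dispensable. I will also walk through the domain and both borders, removing 10 to 25 residues at a time, skipping nothing and splitting any stretch that proves necessary.

For each run I will compute (mutant − empty vector)/(wild type − empty vector) and use replicate scatter to tell weak from dead. Short pieces need tags, since they may have lost the antibody's epitope.

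Then I will read the sets together. A hit within the domain supports the draft. Hits confined to a border, backed by a border fragment that works alone, move the activity there. No hits would send me to more fragments to distinguish redundancy, spacing and folding.

Even a clean hit might only mean that I shortened a linker. I will put back scrambled or unrelated residues of matching length and measure each response separately. Rescue means a probable spacer for that response, and failure means the sequence probably matters.

Partners come last. For those binding the mapped segment, I will disrupt several different contacts and confirm lost binding in cells. A response that persists argues against that candidate.

I am finished when the required segment falls within the minimal fragment, the replacements are tested, and I have checked that the fragment keeps the original cell specificity.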